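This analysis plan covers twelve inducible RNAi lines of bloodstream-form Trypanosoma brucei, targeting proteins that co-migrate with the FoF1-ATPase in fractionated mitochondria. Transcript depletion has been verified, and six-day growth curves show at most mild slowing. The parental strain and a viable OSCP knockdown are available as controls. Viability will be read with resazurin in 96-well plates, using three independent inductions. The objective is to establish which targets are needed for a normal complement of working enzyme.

Screen for sensitization to carboxyatractyloside, an inhibitor of the ADP/ATP carrier that delivers the enzyme's substrate. Growth and TMRE staining can remain normal after loss of over 90% of a subunit. Direct inhibition with oligomycin discriminates poorly: expect roughly twofold EC50 shifts from strong depletion, against tenfold or more with carboxyatractyloside. Restricted ATP supply and reduced carrier abundance may both contribute, but neither explanation is proven.

1. Because supporting evidence is sparse and limited to structural subunits, pilot both drugs on OSCP and parental cells, with and without inducer. Judge them by shift relative to replicate scatter, regardless of potency.
2. Check solubility and cost. Intact cells may require millimolar carboxyatractyloside, although 1 µM suffices after permeabilization.
3. Induce for about four days to deplete existing complexes, adjusting by growth curves and immunoblots. Examine any line that stops growing early and directly, since near-complete loss collapses the potential within about two days.
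4. Place induced and uninduced cells on one plate, each with its own drug-free controls. Use ten threefold-spaced doses, with the highest set by the pilot, to accommodate shifts approaching a hundredfold.
5. Fit the resazurin curves and calculate shift = EC50(uninduced)/EC50(induced). If uninduced cells never reach half inhibition, report the top dose divided by the induced EC50 as a lower bound.
6. Set the hit threshold from the variation in parental log ratios before examining candidates.
7. Check hits on blue native immunoblots for loss of monomers and dimers, and for the free F1 that accumulates with Fo defects. Blot for the carrier, since defects in it or in ATP supply could also score. Measure ATP-driven polarization with safranin O in permeabilized cells.

Shift size will not be interpreted as the amount of complex lost. Conclusions will not be extended to insect-stage cells or cells lacking mitochondrial DNA.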